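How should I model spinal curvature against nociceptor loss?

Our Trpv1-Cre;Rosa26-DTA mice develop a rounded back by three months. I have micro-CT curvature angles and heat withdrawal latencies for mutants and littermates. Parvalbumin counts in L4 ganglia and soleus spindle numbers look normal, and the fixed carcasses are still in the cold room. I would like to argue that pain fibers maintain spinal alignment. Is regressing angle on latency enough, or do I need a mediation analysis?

Neither analysis can support that claim until you check the proprioceptors of the back. Some express Trpv1 in the embryo, so your Cre recombines in them. Limb proprioceptors differ molecularly, and they dominate your controls.

Pooled loss equals a subtype's share times the fraction killed. Back-type cells are roughly 10% of L3-L4 proprioceptors but 60% at mid-thoracic levels, so killing half would lower the counts by 5% and 30%, respectively.

Return to the carcasses of both genotypes:

1. Count parvalbumin/Runx3 neurons per ganglion at T6-T9, separately from L3-L4.
2. Stain erector spinae and soleus for VGLUT1 and neurofilament. Report absolute numbers of innervated spindles and tendon organs in matched regions.
3. Count VGLUT1 boutons on ChAT-positive motor neurons, separating the median column (back) from the lateral column (limb).

If the back measures fall, you cannot assign the curvature solely to pain fibers. How many of these neurons an ablation kills, and whether that alters posture, is not established. A reporter cross will show what fraction is at risk.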